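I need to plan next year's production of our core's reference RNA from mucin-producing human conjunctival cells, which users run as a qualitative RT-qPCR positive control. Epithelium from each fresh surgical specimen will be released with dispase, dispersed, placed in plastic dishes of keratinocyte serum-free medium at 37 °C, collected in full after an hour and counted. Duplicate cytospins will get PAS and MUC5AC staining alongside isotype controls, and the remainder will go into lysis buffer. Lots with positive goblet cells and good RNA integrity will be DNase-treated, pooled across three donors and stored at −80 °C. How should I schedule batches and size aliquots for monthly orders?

The hour on plastic could sort my cells, since basal cells may attach sooner than goblet cells. That would matter if I kept only one fraction, but I collect everything, and the cytospins come from the same suspension as the lysate. What I stain should therefore represent what I extract. An hour is also very unlikely to erase goblet cell identity as prolonged growth in this medium might.

My staining detects stored mucin, whereas users will amplify its transcript. Handling could trigger secretion and weaken the stain, but that would tend to make me reject a usable lot. Positive cells together with intact RNA make a missing MUC5AC transcript improbable. Goblet cell proportions will vary among donors, and my dissociated cells may carry stress transcripts that users' samples lack. Both would trouble a quantitative calibrator, but this control only has to amplify clearly. DNase treatment already addresses the risk of genomic DNA supplying that signal.

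The real uncertainties are specimen supply and yield, which my first pool will clarify. RNA should keep for a year at −80 °C, so production need not follow the monthly orders. Assuming 100 ng per reverse transcription, a single-use tube of 250 ng covers duplicates with pipetting allowance. If orders average ten tubes a month, a year plus a quarter's reserve comes to 150 tubes, or about 38 µg. I can scale that to last year's orders and divide by the first pool's yield to get the number of pools.

I'll keep the preparation as written, process each specimen on arrival and pool whenever three donors have passed. I'll aim for quarterly pools, starting a quarter before the first shipments and making them more often if yields require it. Each will be dispensed as 10 µL aliquots at 25 ng/µL, with monthly orders filled from the oldest stock.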